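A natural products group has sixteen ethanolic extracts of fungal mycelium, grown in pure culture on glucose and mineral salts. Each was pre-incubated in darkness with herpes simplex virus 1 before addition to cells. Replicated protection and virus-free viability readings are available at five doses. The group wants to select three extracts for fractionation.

Fungi grown on glucose and salts contain no chlorophyll. In green tissue extracts, traces of its breakdown product pheophorbide A can explain all protection against enveloped viruses, even in darkness, although results vary by laboratory and need checking locally. There, unexplained activity equals measured protection minus the pigment's predicted effect. Here, no chlorophyll means no pheophorbide A, so the subtracted term is zero and measured protection stands. Rank as usual: choose the three extracts giving strong, dose-dependent protection at the lowest non-toxic doses, confirming that they clear the noise in the controls.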